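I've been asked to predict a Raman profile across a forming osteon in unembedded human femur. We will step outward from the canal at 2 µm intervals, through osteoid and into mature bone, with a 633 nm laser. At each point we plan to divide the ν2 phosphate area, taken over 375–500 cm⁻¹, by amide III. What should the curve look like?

I'd be naming a substance from a stretch of spectrum, in tissue whose composition changes from point to point. Anything else that shines in that stretch will put the target where it isn't. Plant microscopists can be fooled this way when a chloroplast's native glow forms a green rim, suggesting a tagged protein in its envelope.

My false rim would be the osteoid. Bone matrix has a shoulder spanning about 380–410 cm⁻¹, so the curve will rise outward but start above zero, even where there is no apatite. I might mistake that for early mineral. Trimming the window to 410–460 cm⁻¹ would still leave some matrix signal.

So the shoulder must be separated, and it mustn't serve as a baseline point either. I'll fit the mean spectrum over 375–500 cm⁻¹ with four phosphate Gaussians and an organic one near 392 cm⁻¹. Holding centres and widths near those values, I'll fit each position, check for flat residuals at 380–410 cm⁻¹, and total just the phosphate components.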